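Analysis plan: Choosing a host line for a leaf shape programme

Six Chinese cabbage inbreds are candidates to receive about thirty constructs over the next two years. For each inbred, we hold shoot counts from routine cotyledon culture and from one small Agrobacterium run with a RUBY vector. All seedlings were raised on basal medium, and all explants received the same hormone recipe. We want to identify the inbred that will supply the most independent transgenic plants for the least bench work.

Rank the inbreds on infected explants from seedlings germinated with 50 µM tenoxicam, after adjusting NAA on infected tissue. The existing counts cannot settle the choice. A line that excels in routine culture may lose half its shoots or more to infection, and the shared recipe may leave inoculated tissue short of auxin.

**Calibration.** For each inbred, we will fix cytokinin and culture inoculated explants at the current NAA concentration and several higher ones. The most productive level will go forward.

**Treatments.** Sterilised seed will germinate on tenoxicam or its solvent, supplying three replicates of 50 explants per inbred and treatment. Uninfected explants will run alongside. The drug, which lowers plant defences, will be confined to germination. Early exposure should add roughly 40% to shoot yield, whereas exposure during co-cultivation or shoot induction offers no advantage.

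**Culture.** Petioles of detached cotyledons will be dipped for about two seconds in bacteria at an OD600 of 0.2 and co-cultivated for three dark days at 23 °C. Induction plates will contain cytokinin, the calibrated NAA, silver nitrate and an anti-Agrobacterium antibiotic. Each will carry about ten explants at 25 °C on a 14-hour photoperiod. Colour screening will replace kanamycin and hygromycin to spare regeneration.

**Outcomes.** At 25–30 days, we will compute shoots per explant and red shoots per explant. The fractional cost of infection will be 1 − (infected yield ÷ uninfected yield), using solvent controls. Red shoots will be rooted, genotyped and traced to their explants, each of which will contribute at most one event.

**Decision.** We will choose the inbred and treatment giving the most confirmed events per inoculated explant, and repeat any ranking that falls within replicate variation. No assumed tenoxicam gain will enter the calculation, since the expected benefit is thinly supported, concerns total shoots and may vary by genotype.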